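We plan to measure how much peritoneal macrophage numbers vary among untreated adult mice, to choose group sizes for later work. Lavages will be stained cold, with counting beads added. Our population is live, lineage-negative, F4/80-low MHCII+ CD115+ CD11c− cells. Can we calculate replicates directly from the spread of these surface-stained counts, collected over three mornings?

**Best answer:** Your variance is useful only if it belongs to the right cells, and you are relying on a marker to name them. A marker carried by two populations reports on both. In chromatin mapping, the protein MPP8 is used to locate the silencing complex HUSH, but also binds without it, so its signal can rise while HUSH departs.

The equivalent trouble needs a second lineage inside your gate. In resting peritoneum, that arises among CD115+ CD11c+ cells, which CD64 and CD206 cannot resolve. They require intracellular RELMα to separate positive macrophages from negative, apparently dendritic, cells.

Your gate is CD11c-negative, however. In untreated adults, those CD115+ cells are replenished from monocytes and count as macrophages whatever their RELMα staining. Take the between-mouse standard deviation from your surface counts and use it in an ordinary power calculation.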